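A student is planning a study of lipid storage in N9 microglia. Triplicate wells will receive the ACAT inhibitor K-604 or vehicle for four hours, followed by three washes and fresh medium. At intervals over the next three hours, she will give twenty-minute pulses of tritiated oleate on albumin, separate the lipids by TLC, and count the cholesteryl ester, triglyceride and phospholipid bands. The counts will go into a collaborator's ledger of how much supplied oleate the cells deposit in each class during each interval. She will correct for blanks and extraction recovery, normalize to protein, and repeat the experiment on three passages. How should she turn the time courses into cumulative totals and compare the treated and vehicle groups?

Treated and vehicle cells may contain different amounts of unlabeled fatty acid, which would dilute the tracer unequally. That would undermine a claim about total lipid synthesis, but the ledger asks only how much supplied oleate is deposited. The specific activity of the labeling medium gives that quantity directly, whatever the internal dilution.

Treated cells may also begin with more free cholesterol available to ACAT, or retain some K-604 despite washing. Esterification could therefore rebound or remain suppressed, and the direction is hard to predict. Either outcome belongs to the recovery being measured. Both groups receive the same washes and fresh medium, so handling is unlikely to create a difference, while the protein and recovery corrections address unequal cell or lipid losses.

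The remaining risk lies in interpreting the sum. Each pulse measures net incorporation over twenty minutes in a separate set of harvested wells. Any gaps must be interpolated, and later hydrolysis of the labeled lipid goes unseen. The total therefore estimates deposition under pulse conditions and need not equal what would remain after three hours of continuous labeling. That suits an interval ledger, so the experiment can proceed unchanged.

She should convert corrected counts to disintegrations per minute, divide by the supplied oleate's specific activity and by protein, and obtain nanomoles per milligram for each pulse. Back-to-back pulses can simply be summed. For spaced pulses, she should divide by twenty minutes, place each rate at its pulse midpoint, and integrate by trapezoids over the same span in both groups. After averaging triplicate wells, she should calculate the treated-to-vehicle ratio for each lipid class within each passage, then report the geometric mean and confidence interval from the three passages. The time courses belong beside those totals, since early suppression and later rebound could cancel.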